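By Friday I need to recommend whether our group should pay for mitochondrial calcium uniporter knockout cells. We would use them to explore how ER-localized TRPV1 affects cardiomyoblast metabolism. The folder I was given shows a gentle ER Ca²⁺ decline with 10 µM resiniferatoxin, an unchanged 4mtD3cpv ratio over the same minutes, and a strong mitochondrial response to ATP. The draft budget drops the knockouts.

I cannot justify dropping them yet. A leak this gentle may raise matrix Ca²⁺ too little for 4mtD3cpv, however well it reports ATP. I will repeat the recording with the more sensitive mito-R-GECO1, keeping 10 µM resiniferatoxin because nanomolar doses may fail. I need the first few minutes, since the rise can reverse by half an hour. I will compare fractional change from baseline with vehicle and check matrix pH, which also affects brightness. If Ca²⁺ rises, the knockouts are worth considering, so my recommendation waits for that recording.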